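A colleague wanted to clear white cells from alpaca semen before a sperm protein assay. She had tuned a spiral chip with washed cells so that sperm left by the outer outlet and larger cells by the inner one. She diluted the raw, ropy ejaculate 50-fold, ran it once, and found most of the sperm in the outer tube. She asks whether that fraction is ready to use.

The ejaculate was ropy and never washed. Even at this dilution, viscous semen can send most leukocyte-sized particles outward while sperm focus normally, so her count cannot establish purity. Surviving gel probably displaces them from the inner wall. She should spike a test aliquot with fluorescent 10-µm beads and run about four passes, reloading the outer output and discarding the inner. The first one or two mainly condition the fluid, and later ones purify. Evidence is limited and may not transfer to alpacas, so she should count beads after every pass, watch for their return inward, and verify with real leukocytes.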